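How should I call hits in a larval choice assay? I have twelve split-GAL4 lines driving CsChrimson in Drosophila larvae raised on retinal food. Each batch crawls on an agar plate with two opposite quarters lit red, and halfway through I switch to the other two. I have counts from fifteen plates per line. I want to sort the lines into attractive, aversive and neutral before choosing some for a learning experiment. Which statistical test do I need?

Best answer: The usual choice is a one-sample test of each line against zero, but that credits your neurons with everything the light does to the animal. In adult flies, empty split-GAL4 controls carrying the effector can be reproducibly attracted to red light, even when empty conventional GAL4 controls are not. Against such a baseline, neutral neurons look attractive, and a line scoring exactly zero is driving avoidance. More plates won't help, and switching quarters cancels only preference for a position.

The evidence for this attraction is thin and doesn't tell you its size or direction in larvae, so measure your own baseline.

1. Cross an empty split-GAL4 stock, with both enhancerless hemidrivers, to your CsChrimson stock. Match the insertion sites if possible. This is the step that matters most, and neither empty conventional GAL4 nor retinal-free larvae can replace it.
2. Run these larvae interleaved with fresh experimental plates, using the same food, rearing and illumination.
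3. Score PI = (larvae in light − larvae in dark) / total over a fixed window at the end of each lit period. Average the two periods to get one value per plate.
4. Calculate ΔPI = mean line PI − mean control PI. Its standard error is √(s₁²/n₁ + s₂²/n₂), where s is each genotype's standard deviation and n is its number of plates. Use Welch's test and correct for your twelve comparisons.
5. Call reliably positive differences relative approach and reliably negative ones relative avoidance. Call a line neutral only if its confidence interval fits inside a margin you set beforehand.

Plot the time courses together and check that the control holds steady across days. Confirm hits with another driver for the same cells, and look for stray expression in the brain and nerve cord. Until you have the control, your counts show only where the larvae went.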